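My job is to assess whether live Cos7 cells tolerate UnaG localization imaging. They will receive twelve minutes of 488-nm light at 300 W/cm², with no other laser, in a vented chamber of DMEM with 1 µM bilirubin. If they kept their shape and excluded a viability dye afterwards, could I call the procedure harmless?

Ultraviolet damage is the usual worry, but we have no activation laser. What remains is a long, bright exposure with oxygen available, judged by appearance alone. That combination can injure cells, probably through reactive oxygen species, without changing their outlines.

At this intensity, unprotected cells freeze internally and can still look intact. I could end up approving conditions that halt everything we want to watch.

I should deplete oxygen, even though UnaG relies on photo-oxidation to switch off. With scavenger and bilirubin it still blinks, about five times more slowly on the off step and with more photons, and Cos7 cells survive beyond three hours after such exposures.

I will supplement phenol-red-free DMEM (2% glucose, 75 mM HEPES, pH 8) with fresh glucose oxidase at 560 µg/mL, catalase at 400 µg/mL and bilirubin. Then I will restore growth medium and compare intracellular movement in lit and unlit cells for several hours.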